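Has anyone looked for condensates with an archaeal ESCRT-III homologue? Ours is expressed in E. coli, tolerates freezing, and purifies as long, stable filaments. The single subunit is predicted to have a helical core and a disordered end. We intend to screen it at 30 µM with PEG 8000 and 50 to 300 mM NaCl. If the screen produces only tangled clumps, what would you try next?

Best answer. Your screen varies the surroundings while always starting from the same polymer. Polymerisation can fasten down a chain's flexible parts, and crowding then probably bundles the polymers without letting those parts form a liquid. Your disordered ends may be caught within the filaments, in which case clumps would hide a real ability to condense. For this homologue that is only a suspicion, and it needs testing with free subunits.

Run a urea titration, watching size by light scattering and structure by circular dichroism. You want the lowest concentration at which the filaments are gone and the core survives. About 3 M suits a barrel-forming bacterial relative, but yours may differ. If the core unfolds first, this route is unsuitable.

Given such a window, put the protein in urea before adding PEG and salt, and maintain the chosen concentration afterwards. For example, a 4 M premix and an equal volume of crowder solution containing 2 M give 3 M. Look for spheres by microscopy, and cross-check with a mutant that cannot polymerise, which should condense without urea if the filaments were the obstacle.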